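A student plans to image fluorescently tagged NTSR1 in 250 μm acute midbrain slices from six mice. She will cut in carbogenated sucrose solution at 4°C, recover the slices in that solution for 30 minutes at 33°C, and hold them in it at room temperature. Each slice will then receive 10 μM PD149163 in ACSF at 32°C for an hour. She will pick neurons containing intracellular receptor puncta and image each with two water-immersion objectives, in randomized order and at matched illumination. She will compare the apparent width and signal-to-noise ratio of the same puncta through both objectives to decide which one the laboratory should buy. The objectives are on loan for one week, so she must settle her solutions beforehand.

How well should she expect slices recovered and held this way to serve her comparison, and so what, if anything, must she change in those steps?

Sucrose cutting solutions replace much of the sodium chloride, which limits firing, sodium entry and swelling after the blade has passed. Many protocols move slices into ACSF for recovery, so keeping them in sucrose through warming and holding may look like a mistake. It could alter ion gradients and excitability, and it could change which neurons stay healthy. Whether that matters depends on what is being measured.

Each slice will contain healthy, stressed and dead neurons, and the student will choose only those with intracellular puncta. If she were estimating the fraction of neurons that internalize NTSR1, or how quickly they do it, that choice and the holding conditions could both bias her result. Here, however, the puncta are simply small fluorescent test objects inside tissue. A punctum in an unusually hardy neuron tests a lens as well as any other, and she needs only enough of them.

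Could the treatment leave her with too few? Cold suppresses endocytosis, and unusual ion concentrations might affect agonist binding. But the agonist is applied in ACSF at 32°C for a full hour, which is ample for sucrose to wash out of a 250 μm slice and for trafficking to resume. The slices are also carbogenated beforehand. We should therefore expect plenty of usable puncta from six mice. The same washout removes the concern that sucrose, with its higher refractive index, would introduce aberrations under a water-immersion lens.

Could tissue condition favour one objective? Damaged tissue can scatter light and raise the background, and some endosomes will be larger than the resolution limit. Yet both lenses view the same puncta at the same depth through the same tissue, so these features are shared within each pair. Bleaching, movement and gradual deterioration could penalize the second image, but randomizing the order spreads that penalty between the objectives. Matched illumination prevents either from winning merely because the sample was excited more strongly.

We can be quite confident that slices recovered and held this way will serve her comparison well. She need not change those steps and should go ahead as planned.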